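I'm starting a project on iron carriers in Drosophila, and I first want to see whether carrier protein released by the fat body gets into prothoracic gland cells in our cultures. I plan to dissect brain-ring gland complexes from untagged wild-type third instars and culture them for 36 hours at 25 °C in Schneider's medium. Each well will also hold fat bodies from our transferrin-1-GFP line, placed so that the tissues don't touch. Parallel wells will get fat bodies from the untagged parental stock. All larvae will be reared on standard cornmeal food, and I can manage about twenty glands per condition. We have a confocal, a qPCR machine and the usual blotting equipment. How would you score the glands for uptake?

The glands are untagged and never touch the fat bodies, so any GFP in them should have crossed the medium. The question concerns protein, which rules out qPCR, and a gland blot would mix internalized carrier with material stuck outside or held in neighbouring cells. That points me toward the confocal, provided there is enough signal.

If the fat bodies release ten to a hundred nanograms of a roughly 100 kDa fusion into 200 microlitres, the medium reaches about 0.5 to 5 nM. That is only a guess, but a half-micron vesicle would then hold less than one molecule by drinking alone. Bright puncta would need receptor capture or hours of accumulation, and background from the medium should be slight.

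Endocytosis takes minutes, so 36 hours is ample. However, endosomes also acidify within minutes, dimming GFP, while degradation probably takes tens of minutes to hours. Much of the internal pool could therefore be present but dark in a live gland. Fixation and antibody staining should recover it, and a far-red label avoids much of the autofluorescence. Your parental wells will measure the remaining background. Unlabelled transferrin carried over with the glands should be too diluted after rinsing to compete much.

Carrier trapped in the basement membrane could mislead, but these cells are large compared with a one-micron optical section, so I can exclude their surfaces. Cleaved GFP is harder to dismiss, since it would stain just like the fusion.

I would wash, fix and permeabilize the complexes, stain for GFP with phalloidin outlining the cells, and score coded confocal stacks for punctate intensity per volume of prothoracic gland cytoplasm. Take one value per gland, spread the twenty across several wells, and compare well means with the parental controls. My one extra check would be a GFP blot of concentrated medium for intact fusion. I am fairly confident this will reveal any substantial uptake.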